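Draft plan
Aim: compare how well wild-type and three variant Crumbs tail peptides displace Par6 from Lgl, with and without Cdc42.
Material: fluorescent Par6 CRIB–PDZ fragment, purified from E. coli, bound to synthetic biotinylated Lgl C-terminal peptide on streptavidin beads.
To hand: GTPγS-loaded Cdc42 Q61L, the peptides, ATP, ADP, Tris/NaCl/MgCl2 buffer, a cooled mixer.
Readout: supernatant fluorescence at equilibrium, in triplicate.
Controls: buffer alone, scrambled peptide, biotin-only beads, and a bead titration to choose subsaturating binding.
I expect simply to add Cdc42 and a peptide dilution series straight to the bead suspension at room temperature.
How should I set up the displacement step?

Your reader will register fluorescent Par6 that is no longer on the beads, and you want that to mean Par6 that Crumbs has competed off Lgl. For that to hold, Par6 must start out bound through the Lgl peptide, be free to exchange, and leave because of the Crumbs sequence. Biotin-only beads test the first point, the scrambled peptide tests the last, and subsaturating binding helps keep the assay responsive to a competitor.

Exchange is the step most easily taken for granted. If these were full-length proteins in a complex with aPKC, release could depend on phosphorylation and additional contacts, and the choice between ATP and ADP would matter. But you have a bacterial CRIB–PDZ fragment and a synthetic peptide, with no kinase present, so neither nucleotide has anything to do. PDZ interactions with short peptides generally exchange within seconds to minutes, which means Crumbs can capture Par6 as it comes off. At equilibrium, the order of addition will not affect the result, so there is nothing to gain from a separate preincubation.

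You also need the Cdc42 condition to represent active Cdc42 throughout. Q61L impairs hydrolysis, GTPγS resists it, and the magnesium in your buffer keeps the nucleotide bound. A short incubation at room temperature threatens none of that, and small domains and peptides give you no particular reason to use the cooling.

Cdc42 could change the affinity of Par6 for Lgl as well as for Crumbs, shifting the starting signal. Your buffer-alone control, run with and without Cdc42 as the zero point of each series, will show any such shift. The curves will then report how well each peptide competes with Lgl in each condition, which is the comparison you want, although they will not directly give absolute Crumbs affinities.

Set it up as you expected. Add Cdc42 or its buffer and the peptide dilutions straight to the bead suspension in Tris/NaCl/MgCl2, mix at room temperature to equilibrium, separate the beads and read the supernatant. Leave the ATP and ADP in the freezer.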